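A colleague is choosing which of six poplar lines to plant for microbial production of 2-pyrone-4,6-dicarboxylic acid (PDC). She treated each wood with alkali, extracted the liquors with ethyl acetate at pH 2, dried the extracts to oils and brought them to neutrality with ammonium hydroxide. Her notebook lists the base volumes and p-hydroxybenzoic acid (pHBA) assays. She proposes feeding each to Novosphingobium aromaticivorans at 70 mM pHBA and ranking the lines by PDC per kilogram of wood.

Remake the feeds by extracting at pH 5.5 and transferring the pHBA into plain water before ranking any trees. Oils obtained at pH 2 appear to contain other acids, all of which consume base. They can bring about four ammonium ions with each pHBA, or nearly 300 mM at her loading. Conversion begins to decline around 100 mM, so her winner might simply be the line with the least inhibitory extract.

She can check today by dividing the moles of ammonium hydroxide in her notebook by the moles of pHBA in each feed. The pure acid needs one equivalent.

For the new feeds, she should shake each adjusted liquor twice with an equal volume of ethyl acetate, then wash the solvent with small portions of water until little more pHBA emerges. Those washes are pooled, concentrated and neutralized. Once every ratio is close to one, she can supply about 45 mM in total, in doses that keep the culture below 20 mM.

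Support for this workup is limited, and organic inhibitors may also matter. She should include a pure pHBA control and measure recovery for every line.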